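Opposing effects subtract when they share a number. Bacterial growth, followed by heat output, shows this well. An additive can raise maximal growth rate while lowering nutrient affinity, leaving the initial rate nearly untouched, and later phases may respond differently again. The remedy is to divide the curve and describe each phase separately.

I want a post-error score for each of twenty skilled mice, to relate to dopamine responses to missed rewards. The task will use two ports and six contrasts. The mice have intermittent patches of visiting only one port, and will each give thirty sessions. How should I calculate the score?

My sessions have phases too, and a single score would net them against each other. One-port patches are packed with repeated errors, enough to make a mouse that switches when attentive look like a repeater. I might end up correlating dopamine with disengagement.

No peaks mark my phase boundaries, so I need a latent-state model as the primary analysis. I'll fit GLM-HMMs with one to four states, choose by held-out likelihood, and accept assignments above 0.8 probability. The score will be the previous-error weight on engaged trials, with lags from the original sequence. Then I'll check that those trials show neither a plateau of positive error weights nor repetition increasing with consecutive errors.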